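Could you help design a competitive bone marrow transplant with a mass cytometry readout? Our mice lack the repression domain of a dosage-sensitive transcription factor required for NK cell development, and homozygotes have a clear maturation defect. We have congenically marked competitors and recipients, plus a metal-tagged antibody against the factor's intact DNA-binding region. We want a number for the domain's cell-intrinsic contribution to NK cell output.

Most people would mix homozygous mutant marrow equally with competitor marrow and compare its output with that of a wild-type mixture. This matches the environment, but it may not match the amount of factor per cell. If the domain helps repress its own gene, deletion can drive protein to double or triple its usual level. That excess can partly rescue output even when maturation is clearly impaired.

1. Obtain a null line before scheduling transplants. Breed Δ/+ to +/− for Δ/−, +/− and +/+ donors, and keep producing Δ/Δ. Include complete-loss donors, made conditionally if necessary.

2. Set up each donor type against the same competitor, and put your factor antibody in the intracellular panel.

3. Within donor cells at a shared stage, calculate R = (mutant − null)/(wild type − null). Use the same summary of signal for every group, on a linear scale rather than the arcsinh display scale.

4. Base your headline number on whichever of Δ/Δ and Δ/− gives R closest to one, comparing its donor-to-competitor ratio with that of wild type. With a homozygous excess of twofold or more, this will probably be Δ/−. If one copy gives too little protein, add the comparison with +/−.

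5. Report both mutants. Poorer output and lower protein from Δ/−, with +/− close to normal, supports rescue by abundance. Any excess remaining in Δ/− means you may still be underestimating the contribution.

6. Before dividing by the complete-loss effect, check where each genotype arrests. Sort on markers independent of the factor and compare expression or chromatin profiles. Keep changes seen only in nulls separate, because an earlier block could explain them.

Support for this approach comes from a single factor, and some readouts may not respond to dosage. Running both mutants lets you check each readout directly.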